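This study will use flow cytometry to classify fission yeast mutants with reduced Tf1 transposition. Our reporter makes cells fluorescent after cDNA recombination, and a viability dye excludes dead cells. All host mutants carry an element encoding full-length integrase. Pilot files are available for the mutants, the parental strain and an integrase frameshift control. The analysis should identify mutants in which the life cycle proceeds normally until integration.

Use stable, catalytically inactive integrase as the reference for every classification. Integrase protein increases recombination independently of catalysis, whether recombinants are counted as colonies or as fluorescent cells. A frameshift lacks this contribution and would let mutants missing about a third of the expected signal pass.

Each run will include several active-site alleles with confirmed loss of integration and normal protein levels. We will calculate R as a strain's fluorescent fraction of live cells divided by the parent's, and B as the mean R of those alleles. Although B is expected to be near two-thirds, that figure has a narrow basis, so we will measure it with this reporter.

The threshold for R will be fixed slightly below B using allele and replicate variation. We will report R/B as a rough guide. Mutants under the threshold, including any that merely equal the frameshift, will be classed as having a suspected earlier or recombination defect, without excluding an additional integration defect.

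All mutants will be immunoblotted, and those with at least twofold less Gag or integrase will be excluded. Those passing both filters will be reported as late-step candidates.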